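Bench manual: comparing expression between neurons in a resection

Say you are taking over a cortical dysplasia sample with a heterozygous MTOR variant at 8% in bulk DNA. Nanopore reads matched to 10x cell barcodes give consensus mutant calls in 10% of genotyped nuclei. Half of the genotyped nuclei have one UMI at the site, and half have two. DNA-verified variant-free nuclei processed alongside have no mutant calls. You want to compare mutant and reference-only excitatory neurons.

1. Read the figures already supplied. Barcode-based consensus can yield several times more mutant nuclei than bulk DNA predicts in MTOR dysplasia. Such an excess, or mutant calls in verified negative cells, is the reason to tighten support thresholds and lean on stricter UMI-matched calls. Here the prediction, 2 × bulk allele fraction × mean(1 − 0.5^n), with n the UMIs per genotyped nucleus, is 2 × 0.08 × 0.625, or 10%. The calls match it, and the control is clean.
2. Keep the existing genotypes and thresholds. There is no excess to correct, and further filtering would cost usable nuclei.
3. Join the genotypes to the Illumina expression matrix by cell barcode, so that each call has a cell type and an expression profile.
4. Select the genotyped excitatory neurons. Staying within one type keeps differences in cell identity from being read as effects of the variant, and nuclei with no coverage belong in neither group.
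5. Run the usual differential expression analysis between mutant and reference-only neurons, and report it with the size of each group.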